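A plant biologist would naturally assume that an inducible gene does nothing until inducer arrives. Yet background expression of a gene for making growth hormone can already push cells to form callus. Measured against that raised baseline, induction looks useless or even harmful.

Someone blotting Pichia yeast colonies would likewise expect a blank without the inducer, methanol. A strong secretor can nevertheless stain fully, probably because modest output collects on the membrane and detection amplifies it. Both workers are relying on an "off" state that still does something.

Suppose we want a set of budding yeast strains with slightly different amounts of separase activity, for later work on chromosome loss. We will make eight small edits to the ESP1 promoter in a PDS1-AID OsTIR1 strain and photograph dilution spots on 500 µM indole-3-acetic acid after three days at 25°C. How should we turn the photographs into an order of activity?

Our "off" state is securin depletion, and the counterpart of the leak is the 10–20% that can escape destruction. Securin is both a helper and an inhibitor of separase, and this remainder probably preserves the help while losing most of the inhibition. The particular consequence in yeast is that growth can be limited by too much separase. Equating vigorous spots with vigorous enzyme would then invert our series.

The Pichia worker can turn to a strain lacking the gene. We cannot, because pds1Δ can be sickened by either weaker or stronger separase. We need a known increase as our reference, especially as promoter edits go beyond the phosphosite alleles for which this assay has support.

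1. Include the unedited parent with centromeric wild-type ESP1 and with empty vector.
2. Adjust auxin so that the vector control grows weakly but measurably, and include auxin-free plates.
3. Check that added ESP1 reduces growth on auxin.
4. Only if it does, rank the best grower as least active and the worst as most active.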